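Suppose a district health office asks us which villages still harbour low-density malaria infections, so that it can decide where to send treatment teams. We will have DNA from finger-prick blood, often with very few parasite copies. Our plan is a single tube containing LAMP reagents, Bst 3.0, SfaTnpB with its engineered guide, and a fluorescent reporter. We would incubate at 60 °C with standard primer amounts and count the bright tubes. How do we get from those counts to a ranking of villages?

Notice that the nuclease shares that hot tube. At 54–65 °C, a full-strength mix amplifies without lighting the reporter, so infected villages would look clear. Primers and polymerase together inhibit SfaTnpB, and from 60 °C upward, added weakening by heat is likely to account for much of the loss. This pair detects best in a diluted mix at 46–48 °C. Before counting anybody, then, drop to 1.2 μl of primer mix per 35 μl and run at 48 °C. Establish your detection limit by fluorescence, since good reactions may lack a gel ladder, and only then rank the villages.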